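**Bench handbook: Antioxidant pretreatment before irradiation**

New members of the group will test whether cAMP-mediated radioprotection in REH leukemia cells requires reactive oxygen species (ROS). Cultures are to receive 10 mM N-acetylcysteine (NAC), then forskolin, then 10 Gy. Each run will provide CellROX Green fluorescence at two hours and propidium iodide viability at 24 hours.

1. Use NAC as planned. It causes heavy apoptosis in B-cell precursor leukemia cells when combined with 8-CPT-cAMP, which can be mistaken for lost protection. The agonist here is forskolin, with which NAC causes no extra killing in REH cells.
2. Prepare vehicle, forskolin, NAC and combined cultures at matched pH, and irradiate half of each. This gives every treatment its own baseline.
3. Read CellROX Green two hours after irradiation, because interpreting survival depends on whether ROS fell. Include 25–50 μM hydrogen peroxide for 30 minutes to show that the dye responds.
4. At 24 hours, calculate 1 − (irradiated viability / matched unirradiated viability). This isolates the death due to radiation.
5. Find the proportion by which forskolin lowers that value, separately with and without NAC, so that you can compare protection directly.
6. If NAC lowers ROS and leaves protection intact, count that against ROS dependence. If it lowers both, count that in favor and confirm with a second scavenger.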